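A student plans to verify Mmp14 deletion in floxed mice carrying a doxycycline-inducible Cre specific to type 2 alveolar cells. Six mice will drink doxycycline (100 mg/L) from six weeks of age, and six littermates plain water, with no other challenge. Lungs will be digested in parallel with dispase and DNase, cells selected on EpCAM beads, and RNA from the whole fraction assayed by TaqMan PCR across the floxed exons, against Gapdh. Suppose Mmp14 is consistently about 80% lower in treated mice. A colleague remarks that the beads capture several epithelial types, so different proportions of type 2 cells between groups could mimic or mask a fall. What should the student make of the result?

The student should take the result as good evidence that doxycycline induced efficient deletion of Mmp14 in type 2 cells.

The colleague is right that EpCAM beads also capture club, ciliated and some type 1 cells, but type 2 cells normally make up the large majority of this fraction from a dispase-digested mouse lung. For composition alone to produce an 80% fall, the cells supplying the Mmp14 signal would have to be about five times scarcer in the treated preparations, and consistently so across six mice. Nothing here would cause that. The animals are littermates, their lungs are uninjured, the doxycycline dose is low, and the samples are processed in parallel. Ordinary variation between preparations might move the type 2 share by roughly ten percentage points in either direction, which adds scatter but cannot create a reproducible fivefold difference.

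Masking is no obstacle either, since a large fall was seen. The other captured cells lack Cre activity and keep their Mmp14, so they tend to make deletion look less complete than it is. The remaining 20% probably comes from those cells together with any type 2 cells that escaped recombination. Because the assay spans the floxed exons, it directly measures loss of the intact transcript.

The student can report an approximately 80% reduction in Mmp14 mRNA in EpCAM-selected lung epithelium, with the reduction in type 2 cells themselves likely to be at least that large.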